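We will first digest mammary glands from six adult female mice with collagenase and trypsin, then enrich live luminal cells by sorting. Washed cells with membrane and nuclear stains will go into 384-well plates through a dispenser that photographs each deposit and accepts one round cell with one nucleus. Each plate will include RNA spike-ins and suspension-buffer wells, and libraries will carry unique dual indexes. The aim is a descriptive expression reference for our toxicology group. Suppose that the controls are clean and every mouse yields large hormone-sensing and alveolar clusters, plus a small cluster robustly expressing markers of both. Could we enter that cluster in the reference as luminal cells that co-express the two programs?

A small cluster carrying two sets of markers is just what doublets look like, so could these be pairs of cells? Single-cell analysis treats each library as one cell, which droplet loading only makes statistically likely. Hormone-sensing and alveolar cells are neighbors joined by tight junctions, so some pairs could survive digestion. Here, though, every deposit is photographed with membrane and nuclear stains. A pair would have to show both one round outline and one nucleus. An occasional hidden partner might pass, but that is a poor explanation for a cluster recurring in all six mice.

Could free RNA supply the second program? Alveolar cells can contain abundant milk protein transcripts, which spill out when they break. But the cells are washed, and RNA in the suspension would also land in the buffer wells. Those are clean, and the spike-ins show whether such wells could amplify RNA. Misassigned reads are similarly unconvincing, because with unique dual indexes a single hopped index produces an invalid pair that is discarded.

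What about material that adds no second nucleus, such as an attached fragment or an engulfed remnant? Mammary epithelial cells can eat dying neighbors. However, a fragment a third of a cell's diameter holds only about four percent of its volume, and messenger RNA decays rapidly during apoptosis. I would expect a faint, patchy second signature from that, whereas both programs here are robust.

Might digestion itself switch the genes on? Warm enzyme treatment induces immediate early and heat shock genes, but it is unlikely to create a coordinated second lineage program in one small subset while the large clusters stay distinct. Shared expression is also biologically reasonable in two closely related luminal lineages.

Given those results, I am fairly confident the cluster would be real. Yes, enter it in the reference as luminal cells that co-express the hormone-sensing and alveolar programs.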